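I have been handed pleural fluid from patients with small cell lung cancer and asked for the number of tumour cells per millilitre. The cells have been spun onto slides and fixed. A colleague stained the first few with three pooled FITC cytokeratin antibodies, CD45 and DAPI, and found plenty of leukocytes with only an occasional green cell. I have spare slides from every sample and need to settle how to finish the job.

These counts arise only from cells that bind enough dye to exceed background. Small cell tumours can carry little cytokeratin, so pooled direct conjugates could miss about nine cells in ten despite covering many isoforms. I need more brightness. I will permeabilise, apply unlabelled mouse IgG1 cytokeratin primaries, wash, and add Alexa Fluor 488 anti-mouse IgG1, since several secondaries bind each primary. For CD45, I will use PE-labelled 5B1, an IgG2a, so the secondary leaves leukocytes alone. The gain in pleural fluid is uncertain, so I will compare both stains on paired slides.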